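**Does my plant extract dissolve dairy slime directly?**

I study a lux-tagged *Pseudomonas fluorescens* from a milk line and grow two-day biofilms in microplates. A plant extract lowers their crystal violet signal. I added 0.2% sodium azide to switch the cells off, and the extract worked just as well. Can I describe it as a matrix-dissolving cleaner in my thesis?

You could be crediting the extract with dispersal that still-active bacteria performed themselves. Established *Salmonella* biofilms can require around 6% azide for 2 hours, and your organism needs its own calibration. Follow biofilm luminescence every 15 minutes across 0.5–10% (w/v), then retest extract against vehicle while maintaining the lowest dose that keeps light at background. Include azide-only wells to verify attachment and washout wells to see whether any blocked dispersal returns. Only removal during confirmed suppression supports your claim. These amounts can be fatal, so use a fume hood for weighing and rinse before acid destaining.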